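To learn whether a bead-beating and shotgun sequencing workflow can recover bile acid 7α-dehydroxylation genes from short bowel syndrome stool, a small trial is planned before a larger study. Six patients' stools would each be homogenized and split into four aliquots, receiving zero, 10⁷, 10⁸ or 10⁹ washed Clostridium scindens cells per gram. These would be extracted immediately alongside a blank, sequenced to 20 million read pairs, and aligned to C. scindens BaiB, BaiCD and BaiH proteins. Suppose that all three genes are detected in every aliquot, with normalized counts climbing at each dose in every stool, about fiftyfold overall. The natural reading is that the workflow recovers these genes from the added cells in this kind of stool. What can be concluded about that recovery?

Your counts register DNA fragments whose translated sequence resembles one of three proteins, as a share of the library. They do not identify the source organism, so it matters what else could produce them.

Stool contains related CoA ligases and flavin oxidoreductases that could align to these references. The hits in your unspiked aliquots could therefore be native bai genes or merely relatives, and a clean blank would not distinguish them. However, each series comes from one homogenate, so that background cannot climb with dose. Nor would reagent contamination or uneven splitting plausibly give an ordered, fiftyfold rise in all six stools.

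The added cells could contribute misassigned reads too, especially as BaiCD and BaiH resemble each other. But those reads would still require C. scindens DNA to have been extracted and sequenced, and shotgun sequencing would sample the real genes along with the rest of that chromosome. Free DNA from the culture could bypass lysis, but washing removes most of it, and immediate extraction leaves little time for growth or autolysis.

Much of the added DNA could still go unseen, because recovering a constant tenth of it would also give a rising series. The fiftyfold figure is therefore not an efficiency. Neither does it imply losses when set against the hundredfold range of doses, since background hits and the spike's own contribution to total DNA both compress normalized counts.

With that result, your reading would hold: the workflow recovers all three genes from added C. scindens in these short bowel syndrome stools, with a dose-dependent signal over 10⁷ to 10⁹ cells per gram. That conclusion does not depend on knowing the fraction recovered or the origin of the baseline hits. Run the trial as planned.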